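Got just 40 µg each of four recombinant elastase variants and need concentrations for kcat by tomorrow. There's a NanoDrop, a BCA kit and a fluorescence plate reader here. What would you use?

I'd use the plate reader for active-site titration, since kcat depends on active enzyme, provided you can borrow a tight inhibitor today.

1. Read A280 on 2 µL against matched buffer, using each variant's calculated extinction coefficient. Readings get unreliable below about 0.1 mg/mL.
2. Incubate roughly 100 nM enzyme for 30 minutes with eight inhibitor levels from zero to twofold excess. For serine elastases, use elafin or alpha-1 antitrypsin of known active concentration. Include 0.01% Tween 20 to limit adsorption.
3. Add fluorogenic substrate and extrapolate the linear fall in rate to zero to get the active-site concentration. Duplicate 50 µL wells consume about 2 µg per variant.

Without an inhibitor, use A280, check purity on a gel and report apparent kcat. Skip BCA, which uses more sample and also counts inactive protein.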